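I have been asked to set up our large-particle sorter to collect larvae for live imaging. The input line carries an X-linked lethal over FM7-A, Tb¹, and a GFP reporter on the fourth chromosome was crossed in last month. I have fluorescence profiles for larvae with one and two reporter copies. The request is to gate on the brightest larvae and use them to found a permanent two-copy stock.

Which fathers would that gate give me? FM7-A is an X;4 translocation, and an unmarked fourth holds its rDNA and vital X tip. Two reporter chromosomes leave no place for that fourth, so I would recover essentially no viable balancer males, however long I sorted. I cannot predict gate counts from Mendelian ratios either.

I will first move the lethal over FM7c, then select two-copy animals, which also clears out the hidden fourth. Before booking a long run, I will confirm that bright larvae yield adult Bar males.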